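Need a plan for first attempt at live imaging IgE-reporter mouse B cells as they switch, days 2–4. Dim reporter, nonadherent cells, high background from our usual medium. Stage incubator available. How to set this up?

Stimulate as usual, then on day two settle the cells into microwells on coverslip glass to keep them in view. Poly-D-lysine works for shorter movies.

Use FluoroBrite or phenol red-free RPMI with glutamine, 2-mercaptoethanol, your stimuli and your usual serum percentage. Serum supplies glucocorticoids that support IgE switching, so cutting it to lower background could cost you positive cells. Equilibrate the humidified stage for an hour at 37°C and 5% CO2.

Start with a high-NA 40× objective, autofocus and 2×2 binning. Take brightfield every three minutes and fluorescence every 30, using low power and 200 to 500 ms exposures. Set exposure beforehand on day-four positives against reporter-negative cells.

Finish by comparing switching by flow in imaged, unimaged and usual-medium wells to separate light damage from medium effects. If imaging hurts, film fresh wells in 12-hour windows.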